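A microbiologist would naturally assume that gentle perfusion leaves bacteria undisturbed. Yet it can detach the membrane bulges that antibiotics induce. Detached bulges stop growing and persist, which probably helps explain why rupture takes longer under flow. Even mild handling can separate an object from its base and change the measurement.

Exercise

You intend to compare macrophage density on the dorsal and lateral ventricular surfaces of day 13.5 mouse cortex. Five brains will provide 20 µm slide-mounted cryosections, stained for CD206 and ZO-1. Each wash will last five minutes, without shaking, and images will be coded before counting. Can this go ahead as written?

Solution

The count concerns lightly anchored objects with one side open to liquid, and such objects can leave their positions before being scored. The macrophages match the bulges, and tissue processing matches the flow. Here, however, detachment lowers the reading, and uneven losses could invent a regional difference. A handling control cannot restore the missing positions, so you must prevent the movement.

Cryosections shed and relocate these cells despite being mounted. Replace them with 500 µm vibratome slices from brains embedded with unopened ventricles. Before staining, drip agarose onto each slice and let it set beneath a temporary coverslip. This keeps density and position close to those in life. Stain within the gel, then count attached cells per surface area away from the cut faces.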